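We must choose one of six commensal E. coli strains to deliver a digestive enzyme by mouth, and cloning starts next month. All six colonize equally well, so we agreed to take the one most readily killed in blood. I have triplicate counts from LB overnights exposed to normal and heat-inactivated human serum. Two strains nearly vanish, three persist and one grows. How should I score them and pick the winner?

A ranking from these counts could put a strain that multiplies in serum at the top. Growth in LB can leave E. coli sensitive when the same strain grown in minimal medium is resistant. The shift differs among strains, so no correction factor will repair the order.

1. Wash starters of all six strains, plus sensitive and resistant controls. Dilute them 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂.
2. Grow them at 37°C to matched growth phase, wash twice, and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium.
3. Promptly mix one part cells with nine parts normal or inactivated serum. Count at zero, one and three hours, and repeat on separate days.
4. Score each strain by its highest CFU(t)/CFU(0) in normal serum across both media. Prefer the lowest score, and require it to be below one.

Before cloning, try to test your finalist uncultured from the feces of mice carrying it alone. Such cells have resembled minimal-medium cultures, but few strains have been checked.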